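When you mutate a binding site to learn how much it contributes to a phenotype, the established mutant can give a much weaker answer than another mutant of the same site. This happens at ppGpp Site 1 of E. coli RNA polymerase. The established allele (β′ R362A R417A K615A, with ω residues 2–5 deleted) has a comparatively mild effect on survival after DNA damage. An allele aimed at the guanine pocket, called KIDQ, makes cells nearly as sensitive as having no ppGpp at all. Relying on the established allele alone, you would miss this and could spend your effort hunting for other ppGpp targets. Be alert whenever a site mutant is much milder than loss of the ligand, especially if it was designed from a low-resolution structure.

To disable Site 1, use KIDQ: make β′ K615A, I619A, D622A and Q623A, and leave ω intact.

KIDQ cells are sensitive mainly because their elongating polymerase no longer appreciably binds or responds to ppGpp. A possible explanation for the established allele's mildness is that it spares most guanine contacts and still binds ppGpp. Alternatively, the slightly faster elongation of KIDQ polymerase could explain part of the gap, although KIDQ adds no sensitivity to cells that already lack ppGpp.

To check the mutant under your conditions, compare wild-type, KIDQ, ppGpp-null (lacking relA and spoT) and combined mutant cells at doses that leave countable survivors. KIDQ should approach the null and add no sensitivity to it. Before interpreting any allele's weak phenotype, measure its binding or its ppGpp-induced pausing alongside wild type.

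A workable binding assay is to titrate 0.1–12.5 µM elongation complex against 0.1 µM radiolabeled ppGpp and spot the mixtures onto nitrocellulose. This range does not saturate even wild type, and higher concentrations precipitate, so weak residual binding can escape detection.

The gap between the alleles holds for ultraviolet light, 4-nitroquinoline 1-oxide and phleomycin, and KIDQ is also sensitive to nitrofurazone. It falls slightly short of the null at low ultraviolet doses. It does not mimic ppGpp loss during amino acid starvation, where the response depends on Site 2.

With other damaging agents or strains, start with KIDQ and run the same check. In other species or nucleotide-binding sites, verify loss of binding first, and if binding persists, try removing the contacts that recognize the base. Do not call a site minor on the strength of one mild allele whose loss of binding you have not confirmed.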